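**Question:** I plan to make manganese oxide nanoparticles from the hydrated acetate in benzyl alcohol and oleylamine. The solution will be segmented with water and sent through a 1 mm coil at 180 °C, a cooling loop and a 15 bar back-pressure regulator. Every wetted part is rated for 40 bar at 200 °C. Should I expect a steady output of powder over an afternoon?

**Best answer:** Most people would ask whether the hot coil can hold your working pressure, but its rating comfortably covers that.

I would look instead at the decision to keep everything liquid in a fine channel where solids are forming. Deposits build wherever particles stick faster than the flow removes them. A carrier that vaporizes expands enormously and can hurry material along, so preventing that may take away something that keeps the channel open.

Water at 180 °C needs about 10 bar to stay liquid, and your regulator supplies more than that. Liquid segments might be enough to carry the oxide out, but I suspect that output could fall as solid collects in the coil or regulator. You could easily mistake that for poor conversion.

In the corresponding ceria synthesis, the organic mixture clogs when pumped alone, yet runs when water is co-fed and deliberately allowed to boil. Steam probably pushes the reacting droplets through. That doesn't establish how manganese or a pressurized line will behave, but it is good reason to try the open design first.

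Remove the regulator and clamp the outlet in a vented receiver behind a hood shield. Begin with 2 mL/min of precursor and 1.5 mL/min of water, meeting at room temperature. Check the oxide phase against your batch material, then weigh equal timed fractions. If the approach transfers, their masses should stay level all afternoon.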